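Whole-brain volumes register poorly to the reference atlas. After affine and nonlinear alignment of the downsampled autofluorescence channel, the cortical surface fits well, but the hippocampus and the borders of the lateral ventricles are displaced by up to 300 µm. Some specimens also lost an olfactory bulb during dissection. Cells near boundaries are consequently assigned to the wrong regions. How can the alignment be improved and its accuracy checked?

The registration is probably being dominated by the strong outer edge, leaving ventricles that have expanded or collapsed poorly constrained. Deal with the missing bulbs first by masking or cropping the same region from both specimen and atlas, then repeat the affine step so that absent tissue cannot stretch the fit.

Next, correct uneven intensity and run a coarse-to-fine nonlinear registration at about 25 µm, using mutual information in elastix or local cross-correlation in ANTs. For B-splines, try a final grid spacing of 300 to 500 µm. If internal errors persist, add paired landmarks along the dentate gyrus and ventricles, for example in BigWarp. If all brains show the same displacement, try an atlas-linked template made from similarly cleared brains.

Check accuracy using 15 to 20 landmarks that were not used in fitting, and report errors by region. Inspect overlays in all three planes, compare a few manually outlined structures using Dice overlap, and confirm that the Jacobian determinant stays positive, since negative values indicate folding.

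Finally, flag cells closer to a boundary than the measured local error. If reassigning them changes your conclusion, merge the affected subregions or outline them manually.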